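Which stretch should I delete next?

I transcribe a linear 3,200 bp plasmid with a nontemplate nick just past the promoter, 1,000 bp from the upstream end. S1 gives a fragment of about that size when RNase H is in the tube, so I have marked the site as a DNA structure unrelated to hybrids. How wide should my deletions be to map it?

Hold off on cloning, because an R-loop could produce that fragment. The strand displaced from your nick can form hairpins and stay folded while RNase H strips the template, giving S1 a gap to cut.

Compare each enzyme alone, neither, and both added together, with and without nicking and transcription. Use an S1 dose that mostly spares the bare nick. If your band and a smear near 2,000–2,100 bp are strong only with nicking, transcription and both enzymes, they point to a former hybrid. Confirm RNA removal by loss of the S9.6 supershift.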